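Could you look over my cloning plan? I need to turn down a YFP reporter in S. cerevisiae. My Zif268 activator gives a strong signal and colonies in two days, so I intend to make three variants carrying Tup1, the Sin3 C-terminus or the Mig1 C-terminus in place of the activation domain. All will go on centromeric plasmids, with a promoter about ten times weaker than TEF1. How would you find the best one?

I would move all three onto TetR before comparing them. Yeast can live comfortably with Zif268 in an activator and barely grow when it carries a corepressor. Your Tup1 and Sin3 plates may stay unpickable for over a week, despite that gentler promoter. The Mig1 version may grow but divide into repressed and unrepressed cells. The likely culprit is silencing of native genes through Zif268's short recognition site, although nobody should treat that mechanism as proven.

Here is my plan.

1. Place TetR first, then a linker containing the SV40 nuclear localisation signal, then the repression domain. Use the HAC1 promoter.
2. Add four tet operators to the YFP promoter, and keep a repressor-free strain with that promoter as your reference.
3. Transform your final strain and compare colony growth with empty vector. It should be normal.
4. Compare single-cell histograms, then verify that 50 µM tetracycline brings the signal back.

Start with Tup1. Mig1 residues 123–504 should be similarly strong, while Sin3 will probably be much weaker.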